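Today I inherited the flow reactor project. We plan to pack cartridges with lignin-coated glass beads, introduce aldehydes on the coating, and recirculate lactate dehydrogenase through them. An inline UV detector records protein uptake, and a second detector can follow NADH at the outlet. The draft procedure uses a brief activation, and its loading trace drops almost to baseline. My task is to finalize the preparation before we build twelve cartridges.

The enzyme will meet lignin, whatever is underneath, so that trace only proves capture. Brief activation leaves plenty of hydrophobic surface, which probably inactivates more protein than multipoint coupling would. I should begin with heavy activation, around 1.5 mmol of aldehyde per gram of lignin.

I need three pilot cartridges: one lightly activated, one heavily activated, and one packed with activated beads already reduced by sodium borohydride. Each gets the same protein load and recirculation time. Uptake by the third will expose binding that needs no aldehydes.

After flushing, I will feed pyruvate and NADH at identical flow, keeping conversion low. Activity per gram is flow rate times the fall in NADH concentration, divided by packing mass. That figure picks the recipe, and it also tests a density trend that is not well established across enzymes.

If activity stays poor and the reduced packing binds strongly, I will treat activated beads overnight with 10 mg/mL polyethyleneimine at pH 10, reduce, rinse, and load for an hour in 10 mM phosphate, pH 8. Then I must check for leaching under flow.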